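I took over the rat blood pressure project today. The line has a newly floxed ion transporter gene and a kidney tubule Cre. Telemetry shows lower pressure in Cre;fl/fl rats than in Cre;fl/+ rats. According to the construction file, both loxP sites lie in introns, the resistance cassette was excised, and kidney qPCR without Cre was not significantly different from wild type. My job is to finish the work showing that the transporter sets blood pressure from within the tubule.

What else separates these two groups? The low-pressure rats carry two modified copies in their vessels, adrenals and brain as well as their kidneys. If the modification damages the gene, I would get these same traces even if Cre did nothing.

The file cannot settle that. An intronic insertion can disturb regulation or RNA processing with the cassette long gone, and a short PCR product is no proof of protein. The allele could be close to null already. I have no good estimate of the odds, so I need to look at fl/fl rats without Cre.

I'll mate Cre-free heterozygotes and compare the homozygote count with the total number of pups divided by four. A clear shortage at weaning will send me back to genotype embryos.

Most of my effort goes into telemetry and kidney histology on four age-matched groups: fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl. I'll also run in situ hybridization and immunostaining on consecutive kidney sections, collected before any tubules degenerate. The antibody needs testing against related transporters, whose signal could hide a loss. Message without protein in Cre-negative homozygotes would point to a defective allele. Message disappearing with Cre would show that excision works, leaving the cause of the low pressure open. At necropsy, I'll check other organs for known null abnormalities, since those would suggest a body-wide deficiency.

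The write-up depends on the Cre-negative homozygotes. Normal protein, histology and pressure would let me claim a requirement in the recombined lineage, once a reporter shows its extent. Intermediate pressure would mean disclosing a hypomorphic background and assigning only the further drop to deletion. Pressure as low as in the conditional rats would mean a constitutive hypomorph. I could still study loss of function with it, but the kidney claim would wait for a new allele or tubule-specific rescue.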